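Anyone used to mouse antibody panels would expect a CD4-positive lymphocyte to be a T cell. In a rat's spleen, that expectation inflates the tally, because most B cells in the region called the marginal zone display CD4 as well.

Cardiac biologists have a comparable habit of calling Acta2-positive cells activated fibroblasts. This serves in injured mammals, but the extra positive cells in surgically wounded zebrafish hearts, when a drug blocks regeneration, lack a fibroblast reporter. Exported to new territory, both rules catch cells that their authors never considered.

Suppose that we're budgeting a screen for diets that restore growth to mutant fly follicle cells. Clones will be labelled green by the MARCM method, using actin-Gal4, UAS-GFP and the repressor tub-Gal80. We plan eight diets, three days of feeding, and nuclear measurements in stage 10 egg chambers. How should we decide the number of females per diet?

That calculation needs an effect size, which here comes from a group defined by one tag and will be diluted by anything else wearing it. Non-mutant green cells are this screen's rat B cells. If they made up a quarter of the group, the measured defect would shrink by about a quarter. A diet that merely increased their share could even pass for a cure, however many females were used.

Such cells can appear from stage 6 onward, probably because Gal4 exceeds what Gal80 can block. Their frequency is unmeasured, so settle the labelling before the budget. Score earlier chambers, or keep stage 10 and recognise mutants by loss of ubiquitin-driven nuclear GFP. As injured cells can also go dark, dissect with needles, fix before pipetting, and check clone-free controls for false patches. Then calculate replication from the effect and between-female variation in that pilot.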